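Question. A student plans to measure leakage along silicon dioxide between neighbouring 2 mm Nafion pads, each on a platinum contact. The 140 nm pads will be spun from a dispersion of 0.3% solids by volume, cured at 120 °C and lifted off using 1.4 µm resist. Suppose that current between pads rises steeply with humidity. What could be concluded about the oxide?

Model answer. The measurement assumes that a template has split a liquid-borne film into separate pieces. If the liquid covers the template until drying is almost over, it probably tends to solidify as a whole, and remnants may survive stripping.

The equivalent wet depth here is about 47 µm, over thirty times the resist height. Any Nafion left lying between pads would also conduct better when humid, so the oxide's leakage could be overestimated. The current cannot yet be assigned to it.

Although thin resist is not certain to fail, ten times the dry thickness is no assurance of separation. Limited experience supports about a hundred times, so that each pad dries in its own deep well. The student should use 15–20 µm resist, inspect the gaps before measuring, and reduce the Nafion deposited if bridges appear.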